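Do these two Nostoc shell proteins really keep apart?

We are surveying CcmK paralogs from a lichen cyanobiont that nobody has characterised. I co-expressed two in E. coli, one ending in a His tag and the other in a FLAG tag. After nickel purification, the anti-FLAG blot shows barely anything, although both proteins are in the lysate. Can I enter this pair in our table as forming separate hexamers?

Not yet, because tag position alone can hide mixing. With Synechocystis CcmK3 and CcmK4, same-end tags weaken the signal and C-terminally tagged CcmK4 appears to be proteolysed. N-terminal His on CcmK4 with C-terminal FLAG on CcmK3 works much better. That evidence is qualitative and may not transfer to Nostoc, so co-express all four combinations of N- and C-terminal tags in parallel. Include His-tagged bait with FLAG-tagged bait to show what efficient mixing looks like. Keep the arrangement giving intact, abundant bait and the strongest partner band. An eluate without bait cannot establish incompatibility.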